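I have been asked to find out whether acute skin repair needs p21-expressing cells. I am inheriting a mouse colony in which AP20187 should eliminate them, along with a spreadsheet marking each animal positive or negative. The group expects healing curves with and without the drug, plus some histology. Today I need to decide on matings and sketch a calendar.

My first problem is that "positive" could mean one copy or two. One copy may not make enough caspase at a single dose, and I could mistake surviving cells for unimportant ones. I will run genomic qPCR on the breeders, take ΔCt as transgene Ct minus reference Ct, and subtract a known heterozygote's ΔCt. A 2^(−ΔΔCt) of about two marks a homozygote.

I want homozygotes in the vehicle arm as well as the drug arm. Getting 24 takes about 96 pups from heterozygous pairs, 48 from homozygote-by-heterozygote pairs, or 24 from homozygous pairs. A wild-type parent gives me none.

Next comes the calendar. I am tempted to let senescence develop, but skin keeps p21 mRNA ready and can translate it within roughly 90 minutes of injury. The cells may be plentiful on day 3 with their useful work already done. So I will give 2 mg/kg shortly before wounding, reserving day 3 dosing for a separate cohort. Wild types will get the drug too, to expose effects unrelated to the transgene.

I will take daily photographs, express areas as fractions of day 0, and commit to days 1–3 as my primary comparison. Early sections will give me epidermal tongue lengths.

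How will I know anything died? The mRNA is there even without injury, so I need protein staining at about 24 hours. I will count dermis apart from epidermis, where surviving keratinocytes could swamp the difference, and credit only populations that shrink. For independent support, I will compare 10 mg/kg UC2288 on days 0–2 with days 3–5.

Should any heterozygotes show no effect without proven depletion, I will rerun the identical regimen with both genotypes before touching the schedule. Support for all this is thin and other groups report mixed outcomes, so my staining has to decide. I won't extend the timing to old skin, chronic wounds or p16-positive cells.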